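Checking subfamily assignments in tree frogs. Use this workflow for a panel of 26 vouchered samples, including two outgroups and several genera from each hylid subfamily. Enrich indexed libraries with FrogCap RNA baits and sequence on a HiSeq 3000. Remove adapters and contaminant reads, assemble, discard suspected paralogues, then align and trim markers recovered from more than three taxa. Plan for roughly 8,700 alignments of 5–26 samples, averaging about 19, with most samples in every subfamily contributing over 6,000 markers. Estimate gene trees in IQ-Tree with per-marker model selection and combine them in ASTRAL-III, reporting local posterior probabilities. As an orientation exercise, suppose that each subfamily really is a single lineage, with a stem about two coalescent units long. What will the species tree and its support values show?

I'll begin with the stem length. At two coalescent units, a quartet spanning that branch matches the species tree with probability 1 − (2/3)e^−2, or about 91%, leaving about 4.5% for each alternative.

Could incomplete markers erode that? ASTRAL uses whichever quartets each gene tree contains, so missing samples mainly reduce the number of informative genes. Trouble would require very few genes spanning a stem, or losses strongly tied to topology. With about 19 of 26 samples per alignment, and most samples in every subfamily contributing over 6,000 markers, thousands should inform each stem. A few dozen would suffice at this concordance.

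I also expect some gene tree error from short markers. That mostly spreads votes among the alternatives, and even a fall to 60% agreement would remain decisive with so many genes.

So I expect every subfamily to be recovered as monophyletic, with a local posterior probability of 1.0 or indistinguishable from it. Quartet support may fall below 91%, making the estimated stems somewhat shorter than two units, and short branches within or between subfamilies may be less certain. I'd keep the incomplete alignments.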